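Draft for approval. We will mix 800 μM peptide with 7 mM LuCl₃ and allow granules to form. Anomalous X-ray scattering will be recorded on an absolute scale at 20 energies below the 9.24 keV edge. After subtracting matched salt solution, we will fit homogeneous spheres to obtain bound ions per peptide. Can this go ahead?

Comments. Absorption often troubles lanthanide work, but this edge lies well above the difficult region below 7 keV. Notice instead that an entire signal is assigned to one source, so any extra contribution created by the sample slips past the blank. With the enzyme Sirt4, a substrate can trigger unproductive cofactor breakdown, which a substrate-free blank never shows.

Your granules probably concentrate excess salt in a way that plain solution cannot. A homogeneous fit would declare it all bound, overstating binding perhaps tenfold. Revise first:

1. Replace the single phase with peptide·Luₓ, peptide-free LuCl₃ and water.
2. Vary both solutes' densities and volume fractions within physical bounds.
3. Report x, excluding the salt's metal, and its sensitivity to those bounds.
4. Confirm that x times the aggregated peptide concentration stays within 7 mM, then compare with a washed pellet's metal-to-peptide ratio.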